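Two layers settle in a tube, hexane above and watery methanol below. The chemist discards the top one to rid a tissue extract of fat. But some of the ceramides go with it, while the phospholipids stay, and the tissue now looks poor in ceramides.

A food microbiologist can do something similar at a keyboard. She sequences one marker gene and deletes reads from a related gene that was copied alongside it. Some species yield mostly that second gene, so they dwindle in her profile.

Each has tidied a sample in a way that takes more from some members than from others.

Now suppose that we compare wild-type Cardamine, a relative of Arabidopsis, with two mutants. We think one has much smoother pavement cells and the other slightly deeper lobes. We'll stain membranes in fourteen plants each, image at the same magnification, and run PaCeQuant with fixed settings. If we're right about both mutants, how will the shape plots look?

Ask yourselves what gets thrown out. Anything the program can't outline vanishes, and if difficulty tracks shape, the survivors are skewed. Undetected cells are our hexane layer, our deleted reads. In Arabidopsis, they seem to be disproportionately large and lobed. So I suspect, without knowing it for Cardamine, that the smooth mutant will stand apart while the deeper-lobed one sits misleadingly close to wild type.

Before believing that overlap, we need cells the software didn't choose. Code the images, rule a diagonal across each, and trace every whole, focused cell it meets, 60 to 100 per genotype per replicate. Among those, compare the cells PaCeQuant found with those it missed. If they differ in shape, test the genotypes using traced circularity and solidity, with the plant as your unit.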